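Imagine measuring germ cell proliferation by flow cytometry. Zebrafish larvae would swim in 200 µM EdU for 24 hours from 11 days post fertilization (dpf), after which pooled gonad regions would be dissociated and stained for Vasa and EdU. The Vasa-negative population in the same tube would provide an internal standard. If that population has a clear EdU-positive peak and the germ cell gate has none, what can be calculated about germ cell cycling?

Most people would set the threshold from the somatic peak and report the germ cells below it as noncycling. Consider how those events arise.

For each population, the labeled fraction is L = f × p, where f is the fraction that would normally replicate during the bath and p is the probability that such a cell ends up detectably labeled. Recovering f requires that population's own p. Borrowing the somatic value is invalid, because in larval zebrafish gonads immersion can label soma well and leave multiplying germ cells blank. A cytometer reads the same cells as a microscope, so the ambiguity remains.

Counts supply information that does not depend on p. Change in number equals cells added minus cells lost, so a rise shows proliferation. Results vary between labs, so check your labeling in wild types exposed from 10 to 11 dpf, and count germ cells in intact gonads of untreated siblings at 10 and 12 dpf.

If numbers rise and only soma labels, leave f uncalculated. Use counts, with phospho-histone H3 and Vasa staining of unexposed larvae as a relative index.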